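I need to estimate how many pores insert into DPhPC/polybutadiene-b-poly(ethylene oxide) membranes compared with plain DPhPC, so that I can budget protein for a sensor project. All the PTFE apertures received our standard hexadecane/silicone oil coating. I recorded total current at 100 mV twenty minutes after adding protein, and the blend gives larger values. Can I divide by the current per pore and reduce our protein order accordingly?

Hold the order, because you may be counting leakage as pores. This blend reportedly seals poorly on coatings containing silicone oil, which plain DPhPC tolerates. Repeat both preparations in silicone-free equipment, coating with 4% v/v hexadecane in pentane. Before protein goes in, require G = [I(V) − I(0)]/V below about 0.1 nS. Then divide the conductance gained by the single-pore conductance measured in that same membrane type. No leak size has been reported that could correct your old values. Protein-free membranes of both types on both coatings will show whether yours were likely affected.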